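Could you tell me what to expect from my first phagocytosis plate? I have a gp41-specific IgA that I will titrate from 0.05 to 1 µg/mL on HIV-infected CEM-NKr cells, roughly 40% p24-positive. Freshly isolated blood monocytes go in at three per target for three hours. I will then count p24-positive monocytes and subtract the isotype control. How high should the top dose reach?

It may never leave background. Your readout requires one cell to fit inside another, and whenever that is so, good recognition is only half the job. A phagocyte can grip something that it cannot close around. CEM cells are larger than monocytes, so your IgA could bind well at every dose and still appear useless.

Infected CEM-NKr cells can give no measurable uptake in this very protocol, even at your infection level. Their size is probably responsible, although that hasn't been tested separately. Some laboratories fare better with the line, so check it in your own hands.

Make primary CD4+ T cells, which are smaller, your main target. Purify them by negative selection, activate them with phytohemagglutinin for 48 hours, and use them three to four days after infection, when 10–40% p24-positive is enough. As a rough guide from thin evidence, a good IgA gives 10–20% positive monocytes. Put both targets on that first plate with the same monocytes, and don't believe a negative from the line alone.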